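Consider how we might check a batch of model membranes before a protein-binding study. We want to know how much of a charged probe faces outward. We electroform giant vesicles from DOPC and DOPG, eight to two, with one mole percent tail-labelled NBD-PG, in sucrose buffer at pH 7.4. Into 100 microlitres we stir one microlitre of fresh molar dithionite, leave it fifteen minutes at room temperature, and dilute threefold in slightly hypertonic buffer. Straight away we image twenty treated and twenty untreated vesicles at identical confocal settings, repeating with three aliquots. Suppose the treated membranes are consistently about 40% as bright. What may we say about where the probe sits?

Dithionite destroys the fluorescence of the NBD it reaches, so a fall to 40% means that about 60% of the probe was accessible. The final concentration is about 10 mM, a vast excess over the dye, and fifteen minutes should complete the outer reaction. Any incomplete reaction would understate the outward share.

The main question is whether dithionite also reached the inside. For a symmetric membrane to give this result, a fifth of the inner dye would have to be lost. Some permeation is possible, and threefold dilution slows the reaction without stopping it. However, dithionite is charged, the membrane's negative surface repels it, and the bilayer is far from a phase transition. A giant vesicle also has a large volume relative to its surface, so slow entry raises the internal concentration very little. With prompt imaging, a rough expectation is a bias of a few percentage points, short of the ten required. Flipping of a charged lipid generally takes hours or longer and should add little.

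Transient pores are another possible route. The reagent adds roughly 30 milliosmoles per litre, however, and the diluent is slightly hypertonic, so both steps slacken the membrane and make tension-driven rupture unlikely. A vesicle that did open substantially would go nearly dark, whereas these consistently retain a similar brightness.

The reasonable conclusion is that roughly 60% of the NBD-PG faces outward and 40% inward at the time of the assay. This modest outer enrichment is plausible for charged lipids after electroformation. The figure is approximate, and similar brightness after a thirty-minute quench would confirm that leakage contributes little. It describes the probe directly and unlabelled DOPG by inference. Because such asymmetry can relax over hours, the binding study should use vesicles of the same age.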